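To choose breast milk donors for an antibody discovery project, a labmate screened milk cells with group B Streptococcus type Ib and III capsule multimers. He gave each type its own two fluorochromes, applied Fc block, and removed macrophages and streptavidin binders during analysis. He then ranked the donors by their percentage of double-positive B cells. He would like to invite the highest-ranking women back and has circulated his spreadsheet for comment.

This ranking could favour women whose B cells simply bind sialic acid well. Both capsules carry it, and Siglecs apparently let unrelated B cells collect the probes in both colours, untouched by his macrophage and decoy exclusions. He should restain after treating with 10 µg/mL anti-Siglec-9, then rank on cells bearing precisely one serotype's pair, tallying cross-reactive cells apart. The treatment is not well established, so he should include untreated aliquots and confirm that it reduces binding to both serotypes at once while sparing cells that recognise just one.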